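**Comparing treatments on pig intestinal submucosa**

Decellularized pig jejunal submucosa has smooth and wrinkled regions lying side by side, and endothelial cells can survive much better on the smooth one. Halving a sheet lengthwise and giving each strip one treatment looks well paired, but can make the worse treatment win. As a rough estimate from limited data, the viability gap can be about 40 percentage points after a week, exceeding the difference between detergents. Both regions can still pass the residual DNA limit and look alike in histology and collagen imaging.

The cause is unknown. A flat surface may help cells migrate and make contact, or wrinkled tissue may retain more processing residues.

Either way, compare treatments within each region. A workable method is to remove the serosa, cut lengthwise along the visible boundary and run every treatment on both regions, which doubles the groups. Assign pieces at random within each animal and region. Follow seeded cells for a week, because the day-1 ranking of detergents can reverse.

Whenever treatment coincides with position, their effects cannot be separated, and adding animals only repeats the bias. Inspect photographs or leftover tissue from finished experiments, and repeat any confounded comparison with treatments balanced across regions.

For endothelial seeding, start with smooth tissue. After protease inhibitors, use alternating hypotonic and hypertonic washes with Tergitol 15-S-9, increasing from 0.1% to 1% w/v, and 10 mM sodium cholate. Follow with isopropanol, Benzonase at 1500 U/cm² for 48 hours at 37°C, and antimicrobial disinfection. This gives better one-week viability than the same protocol with Triton X-100. However, the sheet stretches further circumferentially before failing than native tissue does, some alpha-gal antigen remains, and performance after implantation isn't established.

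The advantages of smooth tissue and Tergitol are known for human umbilical vein endothelial cells in static culture on proximal jejunum from Duroc pigs. Another cell type or more thorough washing might change them, so do not discard wrinkled tissue or apply a correction factor without your own data. With similar tissues, simply record position and balance treatments across it.

Before pooling separately sampled regions, process both from about three animals with one protocol, seed your cells and read viability on day 7. Pool for that readout only if the gap is clearly small relative to your treatment effect.

An ordinary paired comparison is right when randomly assigned pieces all come from one region, and its result applies to that region. Either region also serves for asking only whether these two detergent protocols meet the DNA limit. If you need whole-sheet performance, give every treatment full-circumference pieces and assay them whole. Otherwise, compare treatments within each region you intend to use.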